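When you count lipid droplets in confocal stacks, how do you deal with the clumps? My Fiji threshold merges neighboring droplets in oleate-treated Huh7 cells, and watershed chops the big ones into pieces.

I'd switch to a seeded watershed, which splits clumps using one marker per droplet. Fiji's standard watershed uses only the mask's shape, so irregular outlines and holes make it chop up large droplets.

Apply a light 3D Gaussian blur of about one pixel, threshold, and fill holes. Find seeds in the intensity image with MorphoLibJ's extended maxima, raising the tolerance until each large droplet has just one. Then run Marker-controlled Watershed on the inverted image, restricted to your mask. Work in 3D with calibrated voxels so droplets aren't counted again in each slice, and avoid maximum projections, which create overlaps. If one setting won't cover all sizes, segment the large droplets first, mask them out, and detect the small ones separately.

Check for saturation too, because it erases the dips between neighbors. A 1.4 NA objective with pixels around 80 nm and steps of 0.2 to 0.3 µm helps.

If clumps still defeat it, try StarDist, which suits round objects, or Cellpose. The StarDist Fiji plugin is 2D only, so full stacks need Python and usually some training. Whichever you use, compare against hand counts in about ten cells spanning control and oleate, then lock the settings. Report total droplet volume per cell as well, since it barely depends on splitting and stays useful when droplets can't be resolved.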